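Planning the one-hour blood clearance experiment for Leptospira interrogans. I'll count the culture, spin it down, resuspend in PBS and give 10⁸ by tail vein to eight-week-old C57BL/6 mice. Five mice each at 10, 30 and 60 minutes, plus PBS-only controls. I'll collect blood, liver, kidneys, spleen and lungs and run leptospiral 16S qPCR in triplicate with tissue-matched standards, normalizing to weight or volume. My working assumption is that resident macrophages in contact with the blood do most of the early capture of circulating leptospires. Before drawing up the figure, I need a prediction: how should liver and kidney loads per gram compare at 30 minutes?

Liver should carry clearly more leptospires per gram than kidney at 30 minutes, as a rough estimate by several-fold to tenfold or more. Kupffer cells sit inside the liver sinusoids and form the largest macrophage population in direct contact with blood. The kidney has high blood flow but little comparable capture capacity, and its colonisation develops over days.

Could the tail vein route itself set this ranking? It drains into the systemic circulation, so it gives neither organ a privileged first pass, and the blood will have recirculated many times by 30 minutes. Another route might change arrival times, but intravenous dosing is the right test of blood clearance. I'll draw liver well above kidney.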